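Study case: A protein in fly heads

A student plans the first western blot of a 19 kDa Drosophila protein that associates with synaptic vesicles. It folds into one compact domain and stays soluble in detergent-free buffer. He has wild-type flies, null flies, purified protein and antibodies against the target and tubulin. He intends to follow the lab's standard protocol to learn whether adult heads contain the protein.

**1. Which routine step could mislead him, despite the protein's solubility?**

Boiling in SDS sample buffer could make a faint band vanish. The risk is familiar for proteins that span the membrane many times, but small, globular, membrane-associated proteins are not exempt. Tubulin may be unaffected and give no warning. The evidence is limited and the mechanism unproven, so he should test his own target.

**2. How should he set up that first gel?**

He should sonicate heads of each genotype on ice with protease inhibitors, add reducing Lamemli buffer and make matched aliquots. One spends 10–15 minutes at room temperature, and its partner spends 5 minutes at 95 °C. Equal amounts go promptly into neighboring lanes, along with purified protein given each treatment.

**3. How does he choose between the treatments?**

He picks the one with the stronger band that is absent from null flies, since position alone does not prove identity. Equal signals mean boiling is fine. Two blanks call for an unboiled membrane fraction and a spiked-extract sensitivity test, and do not prove that heads lack the protein.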